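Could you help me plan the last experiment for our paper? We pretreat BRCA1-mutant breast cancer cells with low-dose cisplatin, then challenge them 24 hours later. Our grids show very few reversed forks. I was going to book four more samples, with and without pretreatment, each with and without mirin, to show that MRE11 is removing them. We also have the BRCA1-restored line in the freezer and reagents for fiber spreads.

Replace the two mirin samples with your BRCA1-restored line, challenged with and without pretreatment. It protects reversed forks, so a reproducible drop there indicates reduced formation. Pretreatment can boost repriming, and mirin suppresses detectable gaps and may itself encourage reversal. Although that shift is hypothetical, your original design could show rescue under either explanation.

Then test degradation separately, using matched fiber spreads from mutant cells, with challenge alone as the positive control. If pretreated tracts shorten and mirin prevents it, degradation is supported. If they stay intact while reversal falls in restored cells, favor suppressed formation.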